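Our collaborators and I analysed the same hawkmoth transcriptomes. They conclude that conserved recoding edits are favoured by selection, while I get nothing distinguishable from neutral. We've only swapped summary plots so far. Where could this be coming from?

Most likely you are using different neutral baselines or asking about different sets of sites. Recoding can look neutral or disfavoured overall while a small, conserved, highly edited subset shows an excess, so both sets of plots could be correct.

I'd check these in order:

1. You may have different null expectations. Most possible A-to-G changes in coding sequence are nonsynonymous, so raw counts mislead. Divide edited sites by available adenosines in each class, matching for expression and ADAR's neighbour preferences.
2. You may define conservation differently. Adenosines at nonsynonymous positions are better conserved because of protein constraint, which can create an excess of shared recoding without any selection on editing. Restrict both classes to positions with genomic A and adequate coverage in every species compared.
3. Your thresholds or weighting may differ. A 1% cutoff admits many weak sites that can swamp a signal visible above 10%. Compare within editing-level bins, and count sites instead of pooling reads.
4. Your site lists may differ in quality. Unfiltered SNPs are disproportionately synonymous and can hide a recoding excess. Filter against DNA reads if you have them, and compare the fraction of all mismatches that are A-to-G.
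5. You may agree on the effect but differ on its uncertainty. Conserved synonymous edits are often scarce, so compare estimates and intervals, bootstrapping by gene.

Start by swapping the four counts behind the headline result: edited and available sites, each split into recoding and synonymous. Then exchange per-site tables on the same assembly and annotation, and each run your test on the other's list. If the conclusion follows the list, look at calling and filtering. If it follows the analyst, look at the null and statistics.

Agree on the primary analysis before rerunning anything. If the excess survives only some reasonable choices, report that dependence, and bear in mind that a wide interval around neutrality doesn't rule out selection.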